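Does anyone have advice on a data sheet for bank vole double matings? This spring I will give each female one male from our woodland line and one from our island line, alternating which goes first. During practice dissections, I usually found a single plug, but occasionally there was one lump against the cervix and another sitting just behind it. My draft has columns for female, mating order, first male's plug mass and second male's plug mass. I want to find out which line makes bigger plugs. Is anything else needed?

You need a single mating for each male, because your last two columns cannot always be filled. Even when the lumps separate perfectly, the cervical one may include both ejaculates and the rear one only a portion of the second. Going by position inflates the first male's retained mass by exactly what it takes from the second. No balance can reveal that quantity, or how much of the first plug fell out.

1. Compare the lines using plugs from males mated alone after resting for a week or longer. Alternatively, weigh seminal vesicles, once you know their mass predicts single-male plug mass in your lines.
2. For double matings, add columns for each lump's position and mass, and the combined mass.
3. Whenever mixing is suspected or confirmed, mark both individual masses as missing, drop the case from individual comparisons, and publish the number dropped.
4. Include those cases in retention analyses, noting that appearance alone leaves retention unconfirmed.

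An undivided plug is usually the second male's, although it may be two fused together. Evidence on how often mixing happens is slim, and there is no correction factor. You can check origin yourself as follows.

1. For at least 40 days, give one male food in which half the lysine carries carbon-13, and give his rival the unlabelled equivalent.
2. After mating, take material from both ends of undivided plugs and both halves of each lump.
3. Analyse tryptic digests by mass spectrometry, using an abundant, single-lysine plug peptide found in every sample.
4. With heavy peak area H and light peak area L, the labelled male's share is H / [r(H + L)]. Here r is the heavy fraction in his own protein, which his single matings should show is near 0.5.
5. Repeat with other plug peptides to check consistency.

Each share describes only the spot sampled, so scaling it to the whole plug will not give dependable individual masses.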